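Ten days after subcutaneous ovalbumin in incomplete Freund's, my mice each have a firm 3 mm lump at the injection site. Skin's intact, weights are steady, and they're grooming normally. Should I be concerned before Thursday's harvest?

No, that's the expected reaction to incomplete Freund's. The oil emulsion stays put as a depot, and inflammatory cells collect around it to form a small, firm nodule that can last for weeks. With intact skin, steady weights and normal grooming, you can go ahead on Thursday.

Note the size in your records and keep up your usual checks, without squeezing or trying to drain the lumps. I'd only call the vet if one ulcerates, discharges, grows quickly or becomes painful, or if a mouse reaches a limit in your protocol.

At harvest, take the draining nodes as well as the spleen if you're measuring T cell recall. Those are the inguinals for a tail base or lower flank injection, and the axillary and brachial nodes for the scruff. They'll probably be enlarged, which makes them easier to find. Cut around the whitish depot and keep it out of your sample, since oil makes a mess of the cell suspension.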